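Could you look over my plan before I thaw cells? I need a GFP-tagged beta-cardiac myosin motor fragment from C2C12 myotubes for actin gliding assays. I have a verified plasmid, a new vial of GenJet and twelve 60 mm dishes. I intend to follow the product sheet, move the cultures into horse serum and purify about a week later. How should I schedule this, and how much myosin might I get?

Depart from the product sheet by leaving the cells attached. Transfecting them in suspension impairs differentiation, so you would harvest a few small, dim myotubes.

Seed 600,000 myoblasts per dish and wait about 36 hours for 95% confluence. For each dish, let 5 µg plasmid and 20 µL GenJet stand in 500 µL serum-free DMEM for 15 minutes at room temperature. Replace the culture medium with another 500 µL serum-free DMEM to keep the cells just covered, then drip on the complexes. After 20 minutes at 37°C, add 5 mL warm growth medium.

Start differentiation 3.5 hours later. Rinse with PBS and add 5 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Feed daily and harvest on day 7.

Budget for roughly a quarter of a microgram per dish. Yields vary widely and the evidence is limited, so check a pilot dish by Western blot. About half the motors may be inactive, so allow for two rounds of pelleting with actin and ATP.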